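A voltage ladder is meant to find how easily a fly has a seizure, by delivering stronger pulses until one occurs. However, the early pulses can apparently protect against later ones, possibly by depleting synaptic vesicles, so that a susceptible strain passes for resistant.

Playing a mood clip before each block of a decision task is meant to keep its influence steady. Participants do go on reporting the mood, but its effect on their choices can dwindle, for reasons unknown. Both methods wrongly count on a subject staying as responsive as it began.

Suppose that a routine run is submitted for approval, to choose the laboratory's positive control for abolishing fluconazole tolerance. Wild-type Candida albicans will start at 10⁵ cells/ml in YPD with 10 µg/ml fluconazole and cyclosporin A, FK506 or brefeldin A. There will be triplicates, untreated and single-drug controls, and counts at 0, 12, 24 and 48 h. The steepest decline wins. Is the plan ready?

This plan also counts on undiminished responsiveness. Continuous drug exposure replaces the successive pulses or clips, and killing is the effect that may fade. We could adopt a standard that fails to do the very thing it certifies. The resemblance is one of pattern only, and our correction runs the other way: fly and mood experiments need a fresh subject, while tolerance must be judged after days of exposure.

Early killing cannot select this control. Cyclosporin A and FK506 can look strong at 24 h yet allow regrowth by 72 h, when brefeldin A still holds counts at the detection limit. Amend the plan before approving it.

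1. Add a 72 h sample from every culture, however clear.
2. Wash the cells, and plate 100 µl undiluted plus a wide dilution series on drug-free agar.
3. Record 24 h killing and any rebound separately.
4. Select the control by log₁₀ reduction from 0 to 72 h, requiring at least three logs.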